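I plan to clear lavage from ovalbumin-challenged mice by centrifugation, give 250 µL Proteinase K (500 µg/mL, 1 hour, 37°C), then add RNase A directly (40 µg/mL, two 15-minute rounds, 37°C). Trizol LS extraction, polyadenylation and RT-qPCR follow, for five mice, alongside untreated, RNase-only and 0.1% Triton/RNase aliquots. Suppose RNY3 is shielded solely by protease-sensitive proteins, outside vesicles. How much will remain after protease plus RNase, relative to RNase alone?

Let's follow the RNA. With RNase alone, its proteins shield it. After an hour in 500 µg/mL Proteinase K, those proteins should be largely gone, and we have no membrane to take over.

We do add RNase A into active protease, so could it be destroyed before it works? We have a race between two rates. Folded RNase A is compact and disulfide-stabilised, and without detergent or denaturant its digestion should take minutes or longer. At 40 µg/mL, roughly 3 µM, it should cut trace exposed RNA within seconds. We would need almost immediate inactivation to rescue RNY3, and even a small surviving fraction would be ample over two rounds.

Could fragments still amplify after polyadenylation? RNY3 has a paired stem, but it also has accessible single-stranded pyrimidines. RNase A leaves short pieces with phosphorylated 3′ ends, which poly(A) polymerase cannot readily extend, so we expect little signal from them.

We should therefore see most RNY3 disappear, leaving roughly a few percent or less of the RNase-only signal, about five or more cycles later and possibly at background. Triton/RNase should stay near RNase alone, provided the mild detergent leaves the protein complex intact. We don't need to inactivate the protease first.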